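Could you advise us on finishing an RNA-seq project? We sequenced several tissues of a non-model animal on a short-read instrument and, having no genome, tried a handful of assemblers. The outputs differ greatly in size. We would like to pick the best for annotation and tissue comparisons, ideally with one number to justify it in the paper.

Plan on reporting two scores, because either alone builds a preference into your answer. RSEM-EVAL can put your largest assembly first for its completeness even when it is full of repeated and misassembled contigs. Its size penalty is an unreliable guard. TransRate may put that same assembly last and promote a tidy, fragmented one.

Start by computing both from the same reads after a uniform length filter. Published experience is mixed, and this will show whether they conflict for your animal.

Next, let independent measurements decide. Set aside assemblies that clearly lag in complete BUSCOs or in known proteins recovered nearly whole within one contig. Where the rest are about equally complete, favor low BUSCO duplication and few bases uncovered by reads. Treat this as a working rule, and weight TransRate more if false transcripts would be expensive.

If every adequate candidate is redundant, cluster and measure again. Look for less duplication with complete genes retained, even if RSEM-EVAL worsens. Finally, examine contigs that match unrelated proteins for false joins, and state your trade-off in the paper.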